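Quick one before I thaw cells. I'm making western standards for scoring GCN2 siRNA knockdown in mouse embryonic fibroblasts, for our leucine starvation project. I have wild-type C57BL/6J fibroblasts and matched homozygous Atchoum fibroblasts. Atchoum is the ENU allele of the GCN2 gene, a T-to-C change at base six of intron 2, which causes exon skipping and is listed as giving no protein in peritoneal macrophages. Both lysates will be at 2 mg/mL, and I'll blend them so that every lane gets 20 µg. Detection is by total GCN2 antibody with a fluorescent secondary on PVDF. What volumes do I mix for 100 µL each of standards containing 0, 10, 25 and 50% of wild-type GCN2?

Blending two lysates is attractive because every lane keeps the same total protein. With equal concentrations, the fraction of wild-type lysate is also the fraction of wild-type GCN2, but only if the other lysate contributes none. That is the assumption to examine.

Atchoum changes the sixth base of an intron. Unlike the nearly invariant GT at the first two positions, this base only helps the splice site get recognized, so such mutations often allow some normal splicing. How much can depend on the cell type. Undetectable protein in macrophages therefore does not establish its absence in fibroblasts. Any skipped transcript that stays in frame could also produce a slightly shorter protein, which would be hard to separate from GCN2 at about 190 kDa.

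Suppose, for illustration, that the mutant fibroblasts retained 20% of the normal signal. Your standards would really contain 20, 28, 40 and 60%. They would still give a beautifully straight line, but a true 72% knockdown would score as 90%. Subtracting the zero lane would not repair that scale.

Diluting with buffer has a cost too, because lighter lanes can transfer somewhat differently. For a scarce, large protein detected by fluorescence, that effect is usually modest, and you know exactly how much wild-type material went in. The different genotype no longer matters, and the dilution series itself shows whether detection is linear.

Leave out the Atchoum cells, since residual GCN2 is a real, though unproven, risk. Mix 0, 10, 25 and 50 µL wild-type lysate with 100, 90, 75 and 50 µL lysis buffer. Load 10 µL of each mixture, plus sample buffer, beside 20 µg of undiluted wild-type and knockdown samples. The standards deliberately contain less protein, so do not normalize them to a loading control. I am confident this will score knockdown adequately.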